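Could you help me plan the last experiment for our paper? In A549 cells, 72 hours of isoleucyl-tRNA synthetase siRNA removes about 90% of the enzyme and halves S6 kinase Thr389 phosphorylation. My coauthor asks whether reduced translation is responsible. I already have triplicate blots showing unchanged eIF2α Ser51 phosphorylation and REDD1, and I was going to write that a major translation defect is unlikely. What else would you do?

Your most important experiment is a direct rate measurement. Those blots can miss a loss of well over half of synthesis, since eIF2α covers one inhibitory route and REDD1 turnover may adapt. That warning rests on limited evidence and does not predict your deficit.

First, at 72 hours, label with [³⁵S]methionine/cysteine for two hours in fully supplemented medium. For background, add 100 µM cycloheximide half an hour earlier. Using acid-precipitable counts normalized to protein, calculate (knockdown − background)/(non-targeting − background).

Alongside, measure a second synthetase knockdown of similar depth, and an mTOR knockdown to estimate how much decline could follow from weaker signaling.

Next, if synthesis is down, bracket that loss with cycloheximide for the whole 72 hours, using fresh drug and medium daily. Do likewise with lactimidomycin. Report phosphorylated and total S6 kinase with their ratio, because prolonged inhibition can lower the total.

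A matching response keeps translation as a candidate explanation. A mismatch leaves selective regulator loss or a non-translational function.

Until then, write only that the markers were unchanged and synthesis was not measured.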